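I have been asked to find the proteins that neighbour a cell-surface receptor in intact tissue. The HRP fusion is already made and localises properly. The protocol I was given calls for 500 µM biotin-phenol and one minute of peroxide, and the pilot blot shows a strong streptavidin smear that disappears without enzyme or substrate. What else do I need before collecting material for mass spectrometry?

A rushed protein list could present matrix micrometres away as the receptor's neighbours, probably because surplus radicals saturate nearby targets and travel onward. My controls cannot exclude this, since distant labelling also needs enzyme and substrate. I will co-stain receptor and biotin through the full tissue depth, then lower the substrate through 50, 40, 20 and 10 µM, or shorten the reaction to about 15 seconds, until the peaks coincide and remain detectable. Every new compartment or sample preparation will need its own titration.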